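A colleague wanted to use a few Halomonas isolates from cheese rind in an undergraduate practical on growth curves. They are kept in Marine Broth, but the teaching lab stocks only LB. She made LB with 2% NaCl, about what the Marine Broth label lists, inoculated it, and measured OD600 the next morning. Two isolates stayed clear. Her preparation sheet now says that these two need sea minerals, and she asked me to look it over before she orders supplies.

That sheet would assign the isolates a mineral requirement that nobody has tested. The NaCl a Halomonas strain needs depends on the base medium, and it is often higher in LB than in Marine Broth. Copying the figure from the label can therefore leave a strain short of plain salt. Expect more NaCl alone to recover roughly three in four low-salt strains that fail this way.

Before ordering anything, she should make LB with 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, counting the salt in the powder. This should be her default, with 20 g per litre as the fallback. She should inoculate Marine Broth alongside it to show that the cells are alive, and allow 14 days from frozen stock, since one night is too short to score failure. Any growth needs confirming by subculture in the same medium.

An isolate that fails at both levels stays in Marine Broth. The sheet should name a required mineral only if adding it restores growth.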